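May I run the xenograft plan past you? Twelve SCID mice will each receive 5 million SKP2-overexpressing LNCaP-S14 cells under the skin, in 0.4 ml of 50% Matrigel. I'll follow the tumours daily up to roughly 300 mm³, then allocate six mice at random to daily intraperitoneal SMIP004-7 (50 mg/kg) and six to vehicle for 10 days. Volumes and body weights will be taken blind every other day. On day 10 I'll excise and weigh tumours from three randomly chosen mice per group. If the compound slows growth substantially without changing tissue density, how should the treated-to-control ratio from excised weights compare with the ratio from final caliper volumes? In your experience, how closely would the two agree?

I have no hands-on experience to draw on, but I can work out what to expect. The caliper formula was made for compact, roughly ellipsoidal subcutaneous masses. It relies on similar shape between groups, little contribution from skin, and a density near 1 mg/mm³. LNCaP-derived tumours can be soft and bloody, but they are still discrete lumps, and with density unchanged any constant shape error cancels in a ratio.

I do pause over the 0.4 ml inoculum, which starts out larger than the enrolment size. Its fluid is absorbed within days, however, and the gel is progressively remodelled as the tumour grows, so I would just make sure that 300 mm³ is reached by sustained growth after the bleb subsides. Any remaining matrix is both measured and weighed, so it would dilute both ratios together without separating them.

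Skin is measured but not weighed, which inflates small tumours proportionally more. As a rough illustration, adding 1 mm to diameters of 8 and 11 mm changes the volume ratio from 0.38 to 0.42. That is small beside a substantial drug effect. The larger source of disagreement is that I would be weighing three tumours per group while measuring six. With ordinary xenograft variability, that could shift the ratio noticeably, though random selection gives it no preferred direction.

I would expect the two ratios to be about the same, both well below one, with calipers perhaps showing slightly less inhibition. For the same animals, my rough estimate is agreement within about 0.1, so a volume ratio of 0.5 would go with a weight ratio of around 0.4 to 0.6. Against all six mice the gap could be wider, so I would check agreement using the day 10 volumes of the mice actually excised.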